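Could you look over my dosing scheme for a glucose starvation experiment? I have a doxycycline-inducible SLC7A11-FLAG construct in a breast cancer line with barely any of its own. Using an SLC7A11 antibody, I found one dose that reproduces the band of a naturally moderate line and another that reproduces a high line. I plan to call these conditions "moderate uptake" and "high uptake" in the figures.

Both labels probably overstate what your cells transport. Protein from a construct tends to move less cystine than an equal amount of native SLC7A11, and gentle induction does not avoid this. The suspected cause is competition with other transporters for SLC3A2, leaving some protein visible in lysates but absent from the surface.

Repeat the titration, extending it well beyond your present doses. Before any starvation, measure [14C]cystine uptake at each dose alongside the parent and both natural lines. Use a time point in the linear range and an erastin control. Fold uptake is background-subtracted counts per cell divided by the parent's background-subtracted counts per cell.

Assign "moderate" and "high" to the doses that reproduce each reference's fold uptake, and accept the stronger bands they will probably give. If no dose reaches the high reference, report the uptake achieved.

Do not rely on starvation to validate the doses, because both levels become sensitive. Peroxide separates them better. Support for the mismatch is limited, and tags may contribute, so there is no standard multiplier to substitute for this titration.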